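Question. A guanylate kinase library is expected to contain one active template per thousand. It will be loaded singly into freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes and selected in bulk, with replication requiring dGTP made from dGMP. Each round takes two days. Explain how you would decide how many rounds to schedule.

Model answer. The schedule depends on how exclusively producers benefit from their own output. Where output is transferable, non-producers pass the test too. Thus a non-carrier marmoset can have fluorescent sperm, possibly through protein deposited by a transgenic sibling's cells.

Here active liposomes feed inactive ones despite single loading, probably by leaking charged nucleotides. Assuming perfect retention would budget too few rounds.

I would start with 30 mol% cholesterol, which partly limits cross-feeding, and prepare active and inactive liposomes separately. I would incubate them alone and mixed 1:1 after the last thaw, with DNase outside, measuring amplification by specific qPCR. The mixture's active-to-inactive amplification ratio gives enrichment per round. If that were sixfold, and held with premixed templates, I would schedule at least four rounds to reach roughly half active.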